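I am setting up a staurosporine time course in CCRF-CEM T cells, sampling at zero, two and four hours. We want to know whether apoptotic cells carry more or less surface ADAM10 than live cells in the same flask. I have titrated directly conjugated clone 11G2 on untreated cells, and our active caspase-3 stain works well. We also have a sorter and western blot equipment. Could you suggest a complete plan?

Build the plan around a measurement that does not depend on 11G2. This clone can leave apoptotic T cells nearly unstained despite increased ADAM10-dependent shedding, probably because exposed phosphatidylserine pulls the disintegrin domain toward the membrane. Your titration cannot compensate for that. The mechanism is inferred, and abundance may also change, so validate these steps in your line.

1. Establish the reference measurement, which matters most. Sort intact annexin V-positive and annexin V-negative cells and check caspase-3 in aliquots. Label equal numbers on ice with membrane-impermeant biotin, quench, lyse and collect on streptavidin. Blot for mature ADAM10 under denaturing conditions, including no-biotin and cytosolic-protein controls.
2. Choose an extracellular tag or an antibody to another extracellular epitope. Either might also become hidden, so test it against the biotinylation result and knockout cells.
3. At each time point, stain cold, unfixed cells with fixable viability dye and the new reagent, with parallel tubes for 11G2. Add annexin V in calcium-containing buffer, leaving it out of one tube to detect interference. Then fix, permeabilize and stain active caspase-3.
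4. Within the dye-excluding gate, compute R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent. An 11G2 value far below the independent value supports masking. Similar declines support true surface loss.
5. Check for cleavage of ADAM10 by keeping 10 µM marimastat or GM6001 present from 40 minutes before staurosporine onward. Rescued staining would suggest shedding.
6. Assess activity through CD43 release with and without GI254023X, remembering that activity does not tell you the amount of enzyme.
7. Look for internalization by imaging tagged or prelabeled ADAM10. Staining after induction cannot rule it out, even with your direct conjugate.

Should you end up with only the 11G2 data, describe them as epitope accessibility and state that surface abundance remains unresolved.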